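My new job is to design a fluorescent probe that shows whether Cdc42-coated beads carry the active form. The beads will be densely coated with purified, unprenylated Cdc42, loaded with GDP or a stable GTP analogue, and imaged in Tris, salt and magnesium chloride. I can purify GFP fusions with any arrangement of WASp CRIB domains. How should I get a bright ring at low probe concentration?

The obvious move is to repeat the domain. That can also magnify weak, unwanted attractions, giving signal where the target is inactive. In HeLa cells, tandem WASp CRIB outlines the plasma membrane before stimulation, probably helped by WASp's affinity for phosphoinositides. A ring like that would make inactive beads look active.

But whatever draws the tandem to a membrane, there has to be a membrane to go to. My mixture is beads, purified proteins and buffer, with no lipid even on the Cdc42. Meanwhile, closely packed targets are just where two linked domains should hold better than one.

I'll make the ordinary tandem with a flexible linker, add the same concentration to both sets of beads, and compare their ring intensities.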